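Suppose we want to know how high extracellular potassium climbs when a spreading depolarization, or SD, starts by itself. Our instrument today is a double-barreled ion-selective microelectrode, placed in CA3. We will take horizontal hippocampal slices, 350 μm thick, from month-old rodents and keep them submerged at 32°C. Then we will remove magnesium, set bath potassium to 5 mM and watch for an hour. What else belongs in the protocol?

Specify C57BL/6 mice, and specify a chamber that perfuses both faces of the slice. You may be tempted to take whichever animal and bath the lab has handy, but your electrode can only measure an event that occurs.

Give mouse tissue flow on both sides, and about 80% of slices will produce SD in that hour. Perfuse only the top, and you are down to about 20%. Use young male Sprague–Dawley rats, and even with both faces perfused you get seizure-like events with hardly any SD. You would be measuring the potassium rise of a different phenomenon. So watch your reference barrel: SD pulls the DC potential negative by a few millivolts, and recovery is slow.

Now, is the right combination certain to deliver? No. About one slice in five will still give you no SD, and if you move to adults, another strain or a warmer bath, I can't give you a rate. You would need a pilot. Our month-old animals at 32°C are within the known range, so we choose mice with dual flow and cut a few extra slices.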